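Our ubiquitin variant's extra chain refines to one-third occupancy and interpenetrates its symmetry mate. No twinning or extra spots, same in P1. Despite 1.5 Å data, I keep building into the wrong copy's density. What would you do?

I'd treat it as statistical disorder and rebuild in a temporary ordered supercell, since your map sums mutually exclusive copies.

- Check the symmetry axis. Across a threefold, one-third means a fully occupied site, and this recipe may not transfer. Across a twofold, compare occupancies from 0.3 to 0.5, since they trade off against B-factors.
- Superpose your best chain, trim its tail and refine as a rigid body, then with reference-model restraints and grouped B-factors, ignoring clashes with its mate. If the orientation is doubtful, rerun Phaser with packing relaxed.
- If one-third holds, triple an axis, say a, so sites hold one orientation, the other and a vacancy, checking that the space group still fits. Include three translated copies of each ordered chain and the extra chain once, all fully occupied.
- Reindex as (3h, k, l) and extend your existing free-R flags to the unmeasured reflections. REFMAC5 then fills these from the model, separating the copies.
- Rebuild with symmetry mates coloured differently, leaving out ambiguous waters. Each round, regenerate the translated copies, refine with NCS restraints and validate geometry and rotamers.
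- Collapse to the original cell, with the chain and its waters at 0.33, and refine against the original data for deposition, describing the disorder.

The method isn't widely tested, and two-thirds of the map terms are calculated, so the fit flatters you. Difference peaks repeat with the original cell, so assign them by contacts. Cross-check with an original-cell P1 map omitting only your copy.

Keep the chain if it lowers Rfree and flattens the difference map after collapsing. Base conclusions on the ordered chains, and screen for another crystal form if fine detail stays ambiguous.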